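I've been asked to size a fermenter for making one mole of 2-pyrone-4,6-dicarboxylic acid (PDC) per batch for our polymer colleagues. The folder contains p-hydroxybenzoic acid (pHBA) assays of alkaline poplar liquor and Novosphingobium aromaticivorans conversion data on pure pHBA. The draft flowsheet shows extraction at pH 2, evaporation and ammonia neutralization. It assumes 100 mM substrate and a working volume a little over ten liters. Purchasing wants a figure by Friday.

My volume depends on the titer, and I can't borrow that from pure substrate. The flowsheet's oil would bring along other acids, potentially requiring about four ammoniums for each pHBA. I shouldn't credit the stray aromatics either, because inhibition is likely to swamp them.

I'll budget from an ammonium ceiling of roughly 100 mM. Allowable pHBA in mM is 100/(R + 0.6), where R is the feed's molar ratio of ammonium to pHBA and 0.6 is my placeholder for pH control. With R around four, I get about 20 mM, which means some 50 liters even at full conversion. With R near one, 45 mM fits comfortably, and I need about 25 liters.

So I'll revise the flowsheet first: ethyl acetate extraction at pH 5.5, repeated back-extraction into plain water, concentration, then ammonium hydroxide. Staged additions will hold pHBA in the vessel below 20 mM.

I'll quote 25 liters provisionally. Support for this route is slim, especially beyond 50 mM, so before we order I need bench measurements of recovery, R, base demand and yield.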